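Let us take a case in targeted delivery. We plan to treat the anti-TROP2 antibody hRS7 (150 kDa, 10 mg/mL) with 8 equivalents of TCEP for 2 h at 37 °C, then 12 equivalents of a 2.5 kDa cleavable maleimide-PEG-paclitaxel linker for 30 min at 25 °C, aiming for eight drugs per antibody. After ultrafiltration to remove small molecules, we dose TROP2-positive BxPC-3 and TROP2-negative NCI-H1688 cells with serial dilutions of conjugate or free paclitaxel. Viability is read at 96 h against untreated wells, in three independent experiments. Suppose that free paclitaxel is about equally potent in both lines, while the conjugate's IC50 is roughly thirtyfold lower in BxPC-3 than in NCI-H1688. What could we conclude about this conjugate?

Loading eight drugs means opening all four interchain disulfides and adding about 20 kDa, so we might wonder whether the antibody still binds. Those cysteines, however, lie in the hinge and at the base of each Fab, well away from the antigen-binding loops. The buried disulfides that stabilise each domain largely survive TCEP without a denaturant, and noncovalent contacts keep the chains together. Any loss of binding would also narrow the gap between the two lines, so it could not explain a thirtyfold difference.

We can therefore read the comparison directly. Equal sensitivity to free paclitaxel tells us that BxPC-3 is not simply easier to kill, and that selectivity arises when the drug is delivered as a conjugate. Killing of NCI-H1688 at higher concentrations is expected from nonspecific uptake and some drug release over 96 h. We conclude that the conjugate delivers active paclitaxel with roughly thirtyfold selectivity for the TROP2-positive line in culture, as expected from TROP2 binding, internalisation and linker cleavage.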